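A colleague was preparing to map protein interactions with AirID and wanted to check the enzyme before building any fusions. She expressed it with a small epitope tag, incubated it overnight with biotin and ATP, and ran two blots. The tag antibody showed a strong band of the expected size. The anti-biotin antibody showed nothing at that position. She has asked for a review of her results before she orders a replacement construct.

Looking for biotin on the enzyme itself is the customary check for BioID and TurboID, but it gives a false negative with AirID. Unfused AirID shows no detectable self-labelling even when active, so her blot cannot distinguish good enzyme from dead enzyme.

She should keep the construct and give it another protein to label. The quickest test combines the enzyme, biotin, ATP and an AviTag-bearing protein that runs well away from AirID, which is roughly 35 kDa plus tags. A biotin band at the substrate's size, absent from a no-enzyme control, establishes catalysis.

Ordinary BirA passes that test too, so she should then fuse AirID to a bait and look for labelling of a known partner. Unfused AirID and a non-interacting protein serve as controls. The fusion may itself become labelled, although the free enzyme does not.

Evidence for the missing band is limited, and more biotin or more sensitive detection might reveal a trace. Her decision should rest on the other proteins. If neither substrate nor partner is labelled, she has reason to suspect the enzyme, biotin or ATP.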